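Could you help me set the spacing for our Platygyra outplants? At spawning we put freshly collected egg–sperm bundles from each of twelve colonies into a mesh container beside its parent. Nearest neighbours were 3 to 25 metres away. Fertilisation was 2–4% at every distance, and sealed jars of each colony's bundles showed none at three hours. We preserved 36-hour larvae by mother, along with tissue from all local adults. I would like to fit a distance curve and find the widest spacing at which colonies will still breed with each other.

Your fertilisation does not fall with distance, which is what you would expect if the sperm came from the bundles themselves. Platygyra can self, and that could account for every embryo. The jars cannot exclude this, because selfing can begin hours late, after a three-hour count. Establish paternity before fitting anything.

1. Genotype larvae and adults at several hundred filtered SNPs.
2. Assign fathers in CERVUS and COLONY, including each mother as a candidate and allowing for genotyping error and unsampled fathers.
3. Check that larvae called selfed carry only maternal alleles and retain about half their mother's heterozygous loci. Outcrossed larvae carry non-maternal alleles.
4. Multiply each container's fertilisation by its outcrossed fraction. If none of n larvae is outcrossed, that fraction's 95% upper limit is roughly 3/n.
5. Fit these corrected rates against distance to the nearest colony that spawned at the same time.

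If outcrossing is absent, these data support none of your spacings, even 3 metres. Until you have genotypes, treat 2–4% as an upper bound on breeding between colonies.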